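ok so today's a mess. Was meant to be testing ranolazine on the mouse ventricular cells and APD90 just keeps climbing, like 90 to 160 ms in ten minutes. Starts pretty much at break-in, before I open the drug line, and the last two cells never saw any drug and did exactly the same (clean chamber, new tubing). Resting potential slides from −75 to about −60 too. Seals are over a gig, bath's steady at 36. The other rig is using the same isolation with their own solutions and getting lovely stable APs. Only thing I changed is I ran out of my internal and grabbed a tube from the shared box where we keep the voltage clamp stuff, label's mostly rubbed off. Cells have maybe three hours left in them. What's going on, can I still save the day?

That tube is very likely a caesium internal, possibly with TEA. As it dialyses in, it blocks potassium currents, which would explain both the lengthening AP and the depolarisation from break-in. The other rig shows the cells are fine, so yes, you can save the day.

Ask them for an aliquot of their potassium internal. Use a new filling syringe, filter and needle, rinse the holder and wire, and patch a fresh cell. If APD90 and resting potential hold for ten minutes, go straight on to ranolazine in that cell. Note their recipe, since EGTA and junction potential differences affect whether you can pool with your earlier data.

If it still drifts, borrow their bath solution too, then check your reference electrode and the pipette offset after coming off the cell. If they have no internal to spare, make your usual recipe now, checking pH and osmolarity. Even losing 45 minutes leaves time for a few cells. Keep the remaining myocytes at room temperature meanwhile.

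Aim for three or four good paired baseline and drug recordings, plus a vehicle time control. Ranolazine at 30 µM can itself lengthen mouse APD90, probably through other currents, so a rise after a stable baseline may be real if vehicle stays flat. Exclude everything recorded with the mystery tube, and mark it so nobody else uses it.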